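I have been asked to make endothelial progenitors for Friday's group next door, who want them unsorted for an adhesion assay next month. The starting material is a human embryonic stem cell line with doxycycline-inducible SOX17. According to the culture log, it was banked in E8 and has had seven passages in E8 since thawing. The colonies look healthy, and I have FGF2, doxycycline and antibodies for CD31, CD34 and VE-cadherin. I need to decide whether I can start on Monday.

The thing that could delay me is the cells' history. Cultures taken straight from an albumin-containing medium such as mTeSR1 may convert less completely, leaving a third to a half of the cells short of CD31/CD34 double positivity. Such cultures should first have several passages in albumin-free E8. Mine have already had seven, so there is nothing to adapt, and I can start on Monday.

On day 0, I will change to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, and I will keep inducing for five days. On day 2, I will dissociate the cells, replate them more sparsely and add 25 ng/mL FGF2 until harvest. Both steps matter, since crowded cells convert poorly and SOX17 alone gives little CD31. I will leave doxycycline out of one control well and FGF2 out of another.

From day 5 to day 8, I will measure CD31/CD34 co-staining and VE-cadherin, because CD34 and VE-cadherin can appear without CD31. Those readings will set the harvest day for the cells I hand over.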